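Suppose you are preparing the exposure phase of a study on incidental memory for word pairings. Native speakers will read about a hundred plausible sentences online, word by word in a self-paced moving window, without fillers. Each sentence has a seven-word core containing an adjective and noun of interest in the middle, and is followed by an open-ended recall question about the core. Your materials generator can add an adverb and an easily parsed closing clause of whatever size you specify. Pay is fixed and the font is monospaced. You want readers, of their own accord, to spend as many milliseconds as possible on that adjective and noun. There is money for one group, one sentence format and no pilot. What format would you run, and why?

Begin with what the participant sees. In a moving window, the whole sentence is laid out as masks before the first word appears, and a monospaced font makes its length obvious. A closing clause can therefore influence the adjective and noun before anyone has read it.

What you record is the gap between two key presses. That includes recognizing the word and memorizing it, but also the tapping rhythm the reader has chosen. With plausible sentences, recognition is quick, so the chosen pace matters a great deal. On fixed pay, every extra word lowers the hourly wage, and a long row of dashes invites faster tapping.

Could a longer sentence instead make people study the core, knowing they must hold it until the question? That is the strongest argument for adding a clause. But an easy clause threatens memory only slightly, and readers can rehearse while tapping through it. Over a hundred trials without fillers, they may learn that the ending is never tested, yet that more obviously rewards rushing the ending than lingering earlier.

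A closing clause is also the customary way to keep the pause at the end of a sentence away from the target words. Here the pair already sits in the middle, and you want time spent, whatever its cause, so that protection buys little. An adverb could signal that the pair is coming, but it also puts the pair later, when readers have usually gathered speed. Short sentences might make recall so easy that people coast, although having to produce an open-ended answer should restrain that.

I would run the bare seven-word core, with no adverb and no closing clause, on one line with its masks visible and the recall question immediately afterwards. I expect a visibly short task to encourage the most unhurried pace on the pair. I am moderately confident of that direction, and much less sure of its size.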